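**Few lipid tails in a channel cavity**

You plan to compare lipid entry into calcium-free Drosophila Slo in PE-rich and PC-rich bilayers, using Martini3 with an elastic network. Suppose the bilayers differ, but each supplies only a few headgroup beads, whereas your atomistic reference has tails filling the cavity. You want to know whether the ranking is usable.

**Possible cause:** The two pores may differ in hydration. In calcium-free Aplysia BK with elastic bonds across subunits, Martini3 retains water that atomistic simulations usually lose. Keeping that water out greatly increases lipid entry and nearly levels the membranes. Verify the mismatch in the fly channel before acting.

**Check:** Count cavity water at both resolutions, taking one bead as about four molecules. The steps below apply when only the atomistic pore dries.

**Best available remedy:**

1. Prepare wet and dry copies of every bilayer system.
2. In the dry copies, remove cavity water and apply V = ½k(R − r)² to water beads at distances r < R from the centre of a pore-lining backbone ring. Begin with R = 1.1 nm, adjusting R and k to confine drying to the cavity.
3. Restrain all backbones at 1000 kJ/mol/nm² during equilibration and 1 kJ/mol/nm² afterwards, checking that pore and sphere coincide.
4. Collect tens of microseconds per condition in independent replicas.

**Interpretation:** An imposed void may accept any lipid and conceal a real preference. Publish both comparisons, and label the original ranking as applying to the hydrated pore.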